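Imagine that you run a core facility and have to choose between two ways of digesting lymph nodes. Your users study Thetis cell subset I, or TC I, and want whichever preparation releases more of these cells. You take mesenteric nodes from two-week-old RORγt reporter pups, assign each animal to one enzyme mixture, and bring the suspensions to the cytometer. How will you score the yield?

You should score it by surface phenotype, and leave the reporter out of the decision. That may sound odd, since Thetis cells are known for RORγt. But TC I sit at the bottom of the expression range, and four or five in every ten fall below the reporter threshold. Gate on fluorescence and you discard cells that your enzymes successfully released. Someone always proposes fate mapping at this point. Unfortunately, RORγt-Cre leaves most of those same cells unmarked.

So follow the plots with me. We begin with living, single CD45+ cells. We clear away other lineages using both T cell receptor types, CD19, B220, NK1.1, CD88, Ly6C and bright Siglec-F. We remove CXCR6+ cells. Then we take the MHCII-high cells and count every one whose NCAM1 exceeds the fluorescence-minus-one control. Divide by the fraction of beads recovered and the fraction of suspension stained, and you have your yield.

Do check that both digests preserve NCAM1 staining. Remember, too, that this definition rests on one reporter in young mesenteric nodes. When a user brings adult or inflamed tissue, have them verify the reporter-negative cells by sequencing.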